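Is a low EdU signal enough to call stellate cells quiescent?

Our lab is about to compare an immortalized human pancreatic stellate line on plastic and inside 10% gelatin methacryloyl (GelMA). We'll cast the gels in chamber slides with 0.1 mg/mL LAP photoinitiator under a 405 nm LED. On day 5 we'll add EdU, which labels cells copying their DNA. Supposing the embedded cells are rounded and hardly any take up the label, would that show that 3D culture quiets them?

Every embedded cell you score will have sat in LAP while the LED was on, whereas your cells on plastic will have escaped that exposure. The combination shuts down proliferation in human pancreatic stellate cells and kills many of them. Even without gel, expect only about half to be viable a week later. Low EdU and rounding can thus come from the casting procedure itself.

Add an N-acetylcysteine pretreatment. Prepare this antioxidant at 1 M in water, titrated to pH 7 with sodium hydroxide, and use it at 5 mM in medium for two hours at 37 °C. After three rinses with phosphate-buffered saline, detach and spin down the cells. Mix a million per mL into complete medium containing your GelMA and LAP, immediately illuminate for 120 seconds at 5.5 mW/cm², and return to regular medium. Pretreat the cells destined for plastic too, so that the groups match.

Survival improves, though some loss remains. Follow viability, number and shape on days 1 and 7 with and without pretreatment, and run your EdU comparison on the pretreated cultures.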